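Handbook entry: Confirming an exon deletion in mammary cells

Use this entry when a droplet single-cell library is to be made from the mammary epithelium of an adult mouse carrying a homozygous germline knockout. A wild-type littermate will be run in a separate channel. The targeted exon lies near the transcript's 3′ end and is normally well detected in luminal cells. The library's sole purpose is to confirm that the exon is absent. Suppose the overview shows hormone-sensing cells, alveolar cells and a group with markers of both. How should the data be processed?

Routine filtering is enough for this job. In adult mouse mammary droplet data, a cluster mixing hormone-sensing and alveolar markers can carry the signatures of doublets, meaning two cells sharing a barcode, even when it is far larger than loading predicts. Anyone who wants to name that cluster needs a full doublet screen first. Here, however, every cell in the mutant carries the deletion, and the only question is whether the exon is present. Two knockout cells together cannot supply an exon that both lack.

1. Align both libraries to the same reference with the same settings. This keeps processing differences from being mistaken for an effect of genotype.

2. Apply the lab's usual cell calling, quality filters and doublet filter. These clear out empty droplets and poor barcodes. Any pairs that slip through contain cells of the same genotype, because the animals were run separately.

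3. Confirm that both libraries contain the luminal cells that normally express the gene, at comparable depth. Missing reads are informative only if the right cells were sampled well enough.

4. Count molecules whose reads overlap the targeted exon itself. A gene-level total can mislead, because the mutant may still transcribe the remaining exons.

5. View coverage across the locus in both animals. The littermate shows that this run could detect the exon, and the knockout should lack that signal. Inspect any mutant reads that do fall there, since pairing of knockout cells cannot account for them.

6. Report exon counts by animal, along with cell numbers and depth. The conclusion concerns the whole sample, so the mixed group needs no biological name and no comparison with a synthetic mixture.

If the exon is well covered in the littermate and absent from the mutant, record the deletion as confirmed and close the analysis.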